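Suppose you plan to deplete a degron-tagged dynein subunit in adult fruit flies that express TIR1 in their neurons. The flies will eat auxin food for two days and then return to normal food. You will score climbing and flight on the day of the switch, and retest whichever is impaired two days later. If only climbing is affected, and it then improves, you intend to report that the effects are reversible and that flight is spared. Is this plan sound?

Withdrawing auxin does not restore protein that has been destroyed, and functions that depend on it can respond late.

**1. What could this plan miss?**

It could miss a flight defect that emerges on normal food. In adult C. elegans depleted of kinesin-1, which returns slowly, swimming can look intact at auxin removal and fail a day later while crawling recovers. This is not established for fly dynein, so it is a risk to check.

**2. How should the design change?**

Use the shortest feeding period that gives a defect. Blot the subunit, bearing in mind that other tissues can mask neuronal loss, and score both climbing and flight at the switch and 24 and 48 hours later. Include age-matched untreated flies of the same line and auxin-fed TIR1-only flies.

**3. How should the results be read?**

If controls decline too, address ageing, leaky degradation or auxin toxicity first. If the subunit stays low, treat the flies as still partly depleted and try less auxin. If it returns but a defect persists, suspect lasting damage. Report recovery if it returns, climbing reaches control levels and flight never worsens.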